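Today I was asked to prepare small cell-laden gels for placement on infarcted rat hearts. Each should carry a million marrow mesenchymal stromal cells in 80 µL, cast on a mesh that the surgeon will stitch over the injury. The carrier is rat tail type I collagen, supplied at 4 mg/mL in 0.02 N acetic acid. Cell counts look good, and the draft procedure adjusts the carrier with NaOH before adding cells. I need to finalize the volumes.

Adding base before heart coating gives me a moment's pause, because it backfires with PuraMatrix. That self-assembling peptide forms compact aggregates when neutralized, and cell death rises. Sonicating the aggregates rescues viability but leaves material that won't stay on a beating heart, so that peptide is mixed with cells while still acidic.

My bottle contains collagen, though. Cold collagen stays workable for a while after neutralization and forms its network on warming. Neutralizing first is the normal way to embed cells in it, so the draft is right and I'll follow it.

I'll make 1 mL at 3 mg/mL. Stock volume is final volume times target concentration divided by stock concentration, which gives 750 µL. I also need 100 µL of 10× phosphate-buffered saline. The usual starting amount of 1 N NaOH for this formulation is 0.023 times the collagen volume, or about 17 µL, which I'll confirm against the supplier's sheet. Sterile water supplies the remaining 133 µL.

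First I'll chill the reagents and tubes. On ice, I'll combine the saline, water and NaOH, then add the collagen and mix thoroughly without making bubbles. I'll spot a little onto indicator paper and adjust to about pH 7.2–7.4 before any cells go in.

Next I'll pellet a million cells per gel, remove the supernatant and gently resuspend each pellet in 80 µL of the cold, neutral collagen. Each portion goes promptly onto its mesh and into a humidified incubator at 37 °C for about thirty minutes, or until firm. Then I'll cover the gels with warm medium until the surgeon is ready to stitch them on.

I'll cast a spare for routine live/dead staining and check that it stays attached to its mesh when lifted. The NaOH step stays in the procedure.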